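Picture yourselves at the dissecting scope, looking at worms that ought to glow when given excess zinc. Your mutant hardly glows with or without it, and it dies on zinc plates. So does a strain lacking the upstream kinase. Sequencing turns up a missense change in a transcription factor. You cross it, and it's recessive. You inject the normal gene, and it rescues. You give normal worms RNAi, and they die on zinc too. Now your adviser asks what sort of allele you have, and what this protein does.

You'd like to say it's a dead activator. But imagine a protein that represses until the kinase tells it to activate, and imagine yours can't hear the instruction. That allele can be recessive and rescuable, possibly because normal protein competes it away. And your RNAi? Worms without the factor can't induce their defenses either. Opposite defects give you the same dead worms.

So here is the experiment to remember. Put the mutant on the RNAi. Run wild type beside it, with empty vector for both, and score glow and survival separately. If taking the protein away brings the light back, that protein was keeping it off. Survival should climb only toward the null level. If nothing changes, verify the knockdown before concluding anything.

Second, get nulls, ideally two independent ones. If the light came back, you can mutagenize your mutant, pick glowing descendants and look for stop codons inside the gene.

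Third, calling your allele m, line up m/m, m/+, m/null, null/+ and null/null against wild type. Merely losing function can't be worse than having none. If m/m and m/null are both worse than null/null, the product does harm, even with a healthy m/+. If m is never worse, and good knockdown doesn't revert it, go ahead and say loss of function.

Fourth, ask the nulls what the normal protein does. Measure several native targets against wild type, with and without zinc. Lost induction means a positive role. A normal baseline doesn't rule out repression, since resting signaling may already lift it.

Fifth, remove both factor and kinase. If the kinase mutant's low baseline recovers, the factor represses when unsignaled. Add lost induction, and you have support for a switch. The double should match the factor null, and weaker recovery hints at other kinase outputs. Put the normal factor back, and expression should fall again.

How common is this? The evidence rests on one gene, so we can't say. Until you've tested yours, give your adviser "recessive missense allele" and the phenotypes.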